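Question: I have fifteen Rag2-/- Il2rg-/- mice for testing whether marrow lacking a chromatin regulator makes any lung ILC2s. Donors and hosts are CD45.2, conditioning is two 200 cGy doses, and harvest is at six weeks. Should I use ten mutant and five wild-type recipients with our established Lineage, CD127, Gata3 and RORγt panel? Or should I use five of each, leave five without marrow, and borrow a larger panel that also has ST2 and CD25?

Best answer: You're looking for a possibly tiny output in a recipient whose own cells carry the donor's marker. In any such measurement, replication reduces scatter but leaves a shared background untouched. More animals can simply make a false signal more convincing.

With your first design, ten mice might each show a few host cells, and you would report dependable ILC2 production from marrow that makes none. These hosts can have immature Lineage- CD127+ cells in their lungs, some Gata3-high and RORγt-negative, so your established panel can't show that a cell is the donor's. Only some labs find them, which is why you need to examine your own mice.

Take the second design. Irradiate all three groups alike, stain them together, and confirm engraftment through B or T cells. Count Gata3-high cells as ILC2s only if they also express ST2 and CD25, which the host population doesn't. Check that this gate is practically vacant without marrow and well populated with wild-type marrow, then ask whether mutant counts clearly exceed background. Leave marker-negative cells unassigned until you have genotyped them.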